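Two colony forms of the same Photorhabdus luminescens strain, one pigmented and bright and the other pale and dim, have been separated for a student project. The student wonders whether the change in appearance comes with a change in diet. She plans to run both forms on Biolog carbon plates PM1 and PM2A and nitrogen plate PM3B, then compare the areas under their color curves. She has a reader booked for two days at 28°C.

The usual approach is to suspend both forms in IF-0a and subtract each plate's negative control, but IF-0a is reported to inhibit Photorhabdus respiration and growth. Subtraction cannot recover color that never formed.

To see why, approximate a test well's area as k(b + s) and the control's as kb. Here b is background respiration, s is respiration due to the substrate, and k is the fraction of activity that the fluid allows. Their difference is ks, plus reading noise. As k shrinks, real responses sink into that noise, even when both forms are treated alike. The procedure follows from protecting each term.

1. Raise k by changing the fluid before adding nutrients. Make sterile M9 without ammonium from 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂. Set the pH to 6.8 and include 1× Dye Mix A.
2. Verify the change, because support is sparse and k is unknown. Test each form in both fluids with equal dye, cell density, mannose and Casamino Acids. Less color in IF-0a indicates inhibition.
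3. Make s possible on carbon plates by adding 0.05% w/v Casamino Acids. Inorganic nitrogen did not serve the strains tested, while generous amino acids would inflate b.
4. Make s possible on PM3B by adding 20 mM D-mannose alone. Casamino Acids would feed nitrogen to the negative control. Confirm activity with glutamate rather than ammonium.
5. Equalize the inocula. Adjust cells from 48-hour LB plates to 85% transmittance in the matching mix, then dilute them a hundredfold in it.
6. Estimate the noise by running three plates of each type per form, with 100 µL per well. Read at 15-minute intervals for 48 hours at 28°C.

Accept only responses that consistently clear the negative control, then compare the corrected areas. Differences describe respiration and need not reflect growth.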